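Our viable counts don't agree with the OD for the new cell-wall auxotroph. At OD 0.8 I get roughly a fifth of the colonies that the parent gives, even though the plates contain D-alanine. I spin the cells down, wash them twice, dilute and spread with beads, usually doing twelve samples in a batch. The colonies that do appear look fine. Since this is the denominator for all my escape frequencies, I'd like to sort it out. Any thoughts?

My best bet is that the cells are dying between the flask and the plate. Growing cells keep remodelling their walls after the D-alanine is washed away, and a batch of twelve gives them time to lyse, especially in LB or water. Take the viable count straight from the culture, dilute in PBS containing D-alanine at your usual concentration, and plate within ten minutes. Wash only the portion going onto escape plates, three or four samples at a time, spinning at about 3,000 g for five to ten minutes and resuspending without vortexing.

The next possibility is that the mutant has fewer viable units per OD, because swollen cells, chains and debris all scatter light. Look under phase contrast before washing. If you see bulges or ghosts, raise the D-alanine two- to fourfold and harvest nearer OD 0.4. If the cells are simply larger or chained, give the strain its own OD calibration.

Less likely, the plates are marginal for single cells. Try a fresh batch with 100 to 200 micrograms per mL of D-alanine, added after cooling, and count again at 48 hours.

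You can separate these with one culture and a parent control. Plate it unwashed, immediately after washing, and after your usual batch delay, reading the OD each time. A fall in both OD and counts straight after washing suggests lost pellet or rapid lysis, while a further fall with waiting points to starvation. Low counts before washing implicate the culture or plates, so put that sample on both plate batches. Add some 10 microlitre spots to check for bead damage, and if losses persist, try 0.3 M sucrose in the buffer.

For the denominator, use the unwashed count, corrected for any pellet loss. If true escapees survive washing better than the rest, your existing frequencies could be up to fivefold too high. Before revising them downwards, check the numerator too, since plain LB can miss escapees, probably because those with weak walls burst. Run escape and viable counts alongside on brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate, and base containment claims on the higher frequency.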